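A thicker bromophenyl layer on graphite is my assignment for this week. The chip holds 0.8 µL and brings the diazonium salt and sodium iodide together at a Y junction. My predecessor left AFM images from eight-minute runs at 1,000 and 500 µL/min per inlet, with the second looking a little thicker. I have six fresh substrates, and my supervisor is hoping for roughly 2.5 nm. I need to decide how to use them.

The natural move is to keep turning the pumps down, but thickness can fall back to a single layer that way. The likely culprit is byproduct iodine, which collects in slow liquid and captures radicals before they attach. I want the flow that leaves the most radicals at the surface. Three substrates will get eight minutes at 40, 120 and 300 µL/min per inlet, since the optimum is poorly established. The middle setting makes volume divided by total flow 0.2 seconds. Whichever measures thickest sets the flow for the remaining three, run for 30, 60 and 120 minutes.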